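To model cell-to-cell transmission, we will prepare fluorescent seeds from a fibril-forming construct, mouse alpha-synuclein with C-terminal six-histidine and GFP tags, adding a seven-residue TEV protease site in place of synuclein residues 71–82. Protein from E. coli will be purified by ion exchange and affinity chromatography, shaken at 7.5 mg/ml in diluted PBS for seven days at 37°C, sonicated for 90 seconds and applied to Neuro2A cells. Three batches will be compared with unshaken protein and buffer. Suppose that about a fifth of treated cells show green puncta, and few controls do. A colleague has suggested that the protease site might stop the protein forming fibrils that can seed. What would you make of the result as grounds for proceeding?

Let's mark where the protease site goes. Residues 71–82, VTGVTAVAQKTV, lie in the middle of the hydrophobic NAC region, which forms part of the fibril core. Removing this stretch is a standard way to make alpha-synuclein assembly-defective. We are replacing those twelve residues with seven unrelated ones, typically ENLYFQG, including a charged glutamate. A site in the linker to GFP would probably be tolerated, but this one removes the very sequence we need. The colleague's concern is therefore likely to be right, and the parent construct's ability to form fibrils gives us little reassurance.

Could we still get puncta in a fifth of the cells? We easily could. A GFP fusion shaken at 7.5 mg/ml for a week at 37°C can form amorphous aggregates, which sonication disperses into particles that stick to cells or enter endosomes. Unshaken protein would contain fewer such particles and give fewer puncta, and three batches would reproduce the difference. Also, the green signal comes from the protein we added, so it cannot tell us whether any cellular synuclein has been recruited or anything has passed between cells.

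We should not proceed to transmission experiments on this result. The likeliest reading is binding or uptake of non-fibrillar aggregates from a protein that forms seeds poorly or not at all. We should restore residues 71–82 and move the TEV site into the linker between full-length synuclein and the tags. Then we can check assembly by sedimentation, thioflavin T with a GFP background control, and electron microscopy, comparing with the parent and the present construct. Finally, we need to show that the sonicated material accelerates aggregation of wild-type monomer and recruits separately labelled synuclein in cells before treating it as a seed.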